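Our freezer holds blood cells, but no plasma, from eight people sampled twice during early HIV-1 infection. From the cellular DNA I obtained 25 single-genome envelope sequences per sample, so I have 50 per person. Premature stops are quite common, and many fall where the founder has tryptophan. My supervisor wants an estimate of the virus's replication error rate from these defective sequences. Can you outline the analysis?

Your most important job is to separate host editing from copying errors. APOBEC3 enzymes often turn tryptophan codons into stops in HIV-1 cellular DNA, so putting every stop into one rate could greatly overstate replication error. Simply removing duplicates also fails, because editing hits the same sites independently. With 50 genomes and 5% of targets edited, you would discard over half the real editing events.

1. Align each sequence to its founder lineage's consensus and look for excess guanine-to-adenine changes at tryptophan codons in APOBEC3-preferred contexts.

2. If you find that excess, remove all those target sites from the main numerator and denominator. Report their own rate as edited targets over targets scored. Merge repeats there only with evidence of common descent, such as shared linked mutations outside hotspots.

3. Tabulate the remaining single-base stops by person, lineage, sampling date, position and substitution.

4. Combine both dates and score each matching group once per person, giving N. These repeats usually descend from one mutation, since defective genomes can persist. Stops clearly arising in separate founders count separately.

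5. Obtain T by summing the remaining possible stop-creating substitutions across all 400 sequences, identical ones included.

6. Compute μ = 3N/T per nucleotide per cycle, which assumes equally likely substitutions. Give an exact Poisson interval, and expect it to be wide because few events may remain.

7. Verify that R × n(n−1)/2 × (μ/3)², the expected number of coincidental pairs, is far below one. Here n is 50 and R is the remaining opportunities per genome. This check is invalid at edited sites.

8. Present all repeats and an unmerged estimate. Investigate any stop shared by many people as a possible hotspot or artifact.

Even a stop seen once may be old, so your rate may remain too high. Check it against an estimate from early sequence diversification.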